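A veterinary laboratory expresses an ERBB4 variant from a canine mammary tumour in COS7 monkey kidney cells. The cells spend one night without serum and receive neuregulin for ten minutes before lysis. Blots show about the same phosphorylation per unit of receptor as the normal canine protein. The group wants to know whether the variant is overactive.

A phosphorylation blot reflects the conditions preceding lysis. Receptors that respond alike to a pulse can differ during sustained deprivation, so this match leaves activation undetermined. It follows that deprivation must last long enough to expose a known difference.

Withdraw serum over a time course including day four, comparing human wild type with activating S303F. Choose a duration that reliably separates them, then compare the canine pair's phospho/total ratios, with and without continuous neuregulin, retaining those controls. A reproducible excess supports activation. Transfer to canine ERBB4 is unproven, and negatives need a second model.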